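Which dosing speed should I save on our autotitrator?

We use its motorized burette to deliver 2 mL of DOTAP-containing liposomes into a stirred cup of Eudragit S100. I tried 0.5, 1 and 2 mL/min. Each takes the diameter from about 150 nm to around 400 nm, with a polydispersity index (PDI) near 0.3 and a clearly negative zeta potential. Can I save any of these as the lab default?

Most people would pick the middle setting, since all three agree. But your additions last one to four minutes, and all may be clumping the vesicles equally. Probably the first liposomes turn negative in the cup and catch positive ones still leaving the burette. Motorized dosing does not prevent that, and zeta potential will barely show it.

Keep the polymer in excess and stir at about 1000 rpm. Make replicates at one current speed, at 15 mL/min (250 µL/s), and by one quick injection, using a pipette if necessary. Time equals volume divided by rate, so 15 mL/min delivers your dose in eight seconds, letting the vesicles reverse charge almost together. Adopt whichever reproducibly gives the lowest size and PDI. Speed is unimportant only if even the injection brings no gain. The evidence comes from one bench formulation, so you need to find your own threshold.

If clumps remain, try both less and more polymer. Too little causes aggregation, but extra does not always help.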